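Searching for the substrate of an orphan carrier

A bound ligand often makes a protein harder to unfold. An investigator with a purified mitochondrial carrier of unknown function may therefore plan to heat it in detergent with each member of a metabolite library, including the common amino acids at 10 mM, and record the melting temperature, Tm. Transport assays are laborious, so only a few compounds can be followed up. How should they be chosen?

The usual approach is to accept every compound that reproducibly raises Tm above the buffer value, but this confuses stabilization with recognition. At 10 to 50 mM, glycine and alanine raise the Tm of SLC25 carriers whose substrates are unrelated to them. Either deserves particular scrutiny when it gives about a degree or less at 10 mM. Such a hit looks respectable, since a true substrate may give less than two degrees. Tight replicates only confirm that the rise is real, and finding both amino acids among otherwise inactive compounds does not establish a preference for small, neutral substrates.

The informative comparison is between proteins.

1. Purify several family members with known, unrelated substrates, such as the phosphate, ADP/ATP and dicarboxylate carriers. Use the same buffer, detergent and lipid as for the target.
2. Test every hit, and glycine, at 10 and 50 mM on all the proteins in triplicate. Give each protein its own no-compound control.
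3. Calculate each shift as the mean Tm with compound minus the mean Tm of the same protein without it.
4. Compare the target's shift with those of the other carriers, separately at each concentration.

A substrate can stand out in this comparison. Choline, for example, stabilizes its own carrier and does not stabilize the three named above. A small shift shared with unrelated carriers is probably all general stabilization. The size of the glycine and alanine effect need not be the same on every protein, so neither a standard background subtraction nor a one-degree cutoff can replace the comparison.

Discount any shift that the unrelated carriers roughly match. If this leaves nothing, report no convincing candidate and broaden the library. Commit transport assays to the compounds whose shift is unique to the target or clearly larger there, including glycine or alanine when they meet that test.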